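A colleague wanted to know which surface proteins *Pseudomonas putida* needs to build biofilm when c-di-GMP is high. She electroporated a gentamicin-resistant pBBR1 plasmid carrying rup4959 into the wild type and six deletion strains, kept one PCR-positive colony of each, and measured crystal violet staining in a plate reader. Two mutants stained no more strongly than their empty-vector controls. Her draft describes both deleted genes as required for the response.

The draft's conclusion is premature, because each strain descends from one electroporated clone. Electroporation has been reported to rearrange pBBR1 plasmids carrying rup4959, whereas conjugation did not. A plasmid that has lost cyclase activity can still confer resistance and give a PCR band. It would produce weak staining just as it would produce smooth colonies, and every replicate well would inherit the fault.

She should rebuild the panel by triparental mating, including the wild type and empty-vector controls.

1. Grow the recipients overnight at 30°C, and the *E. coli* donor and pRK600 helper at 37°C, with their antibiotics.
2. Combine about 0.75 mL of each partner, pellet, rinse, and resuspend in 50 µL LB.
3. Incubate overnight at 30°C on a 0.45 µm filter on nonselective LB agar.
4. Resuspend in 10 mL M9 buffer and plate dilutions on LB with 100 µg/mL nitrofurantoin and 50–100 µg/mL gentamicin. Each parent alone must fail to grow. Chloramphenicol is unsuitable because the helper resists it.
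5. Streak at least 50 exconjugants per strain on selective LB and examine them under a stereomicroscope after 48 hours at 30°C. Record the proportions, and take every colony type into the staining assay.

She should also recover the plasmids from the two weak clones and compare them with the original by digestion or sequencing. Next, she should grow those clones without selection, confirm plasmid loss in sensitive colonies by extraction, mate the plasmid back in, and score another 50. Uniformly restored wrinkling and staining would suggest a faulty first plasmid. A persistent defect would point to the chromosome, with complementation needed to assign it to the gene.

The rearrangement evidence comes from one laboratory and gives no frequency, so her interpretation may prove right. These checks will tell her.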